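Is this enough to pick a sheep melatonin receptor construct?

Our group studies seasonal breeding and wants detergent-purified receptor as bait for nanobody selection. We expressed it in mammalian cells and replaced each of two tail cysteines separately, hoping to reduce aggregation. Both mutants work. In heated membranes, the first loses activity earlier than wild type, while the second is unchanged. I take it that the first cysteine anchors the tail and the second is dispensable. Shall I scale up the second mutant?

Best answer: Neither conclusion follows yet. A substitution can destabilize a receptor in membranes without touching a lipid anchor, and then matter very little in detergent. Meanwhile, removing the real palmitoylation site can be silent until you purify. Your second mutant could therefore be the worse bait.

Prepare both mutants and wild type in the selection detergent, keeping ligand and cholesteryl hemisuccinate the same. Warm them to around 41 °C, or whatever makes wild type fade measurably, and collect aliquots on ice. Subtract background and express each activity as a fraction of the unheated value. Go with that ranking.

To find any anchor, run tandem mass spectrometry on tryptic or chymotryptic peptides from all three proteins, looking for cysteine heavier by 238.23 Da. Leave out reduction and alkylation, as the linkage is vulnerable to reductants. Preserve any site you find, and treat nondetection as unresolved.

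This behavior is known from just one receptor, and a mutation changes the side chain as well as removing palmitate. Confirm that your bait stays active through a mock selection.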